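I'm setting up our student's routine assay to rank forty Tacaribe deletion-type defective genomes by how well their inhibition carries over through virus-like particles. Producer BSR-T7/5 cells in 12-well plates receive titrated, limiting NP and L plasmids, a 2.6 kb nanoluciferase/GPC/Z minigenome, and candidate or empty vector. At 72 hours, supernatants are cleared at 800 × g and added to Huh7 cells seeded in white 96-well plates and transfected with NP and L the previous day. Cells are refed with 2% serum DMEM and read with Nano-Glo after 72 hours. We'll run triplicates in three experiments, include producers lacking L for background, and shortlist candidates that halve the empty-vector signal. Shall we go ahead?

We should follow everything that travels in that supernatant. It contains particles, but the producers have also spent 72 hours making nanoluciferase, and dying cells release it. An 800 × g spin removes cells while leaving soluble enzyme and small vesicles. Refeeding removes most of that, and a rinse cheaply reduces the rest. The particles bring in minigenomes, any packaged defective genomes, and a little NP and L. What happens to their competition once they arrive?

We made NP and L scarce in producers so that interference would show, yet our recipients have been making both for a day. With enough machinery for every template, competition could ease, and a smaller minigenome input might catch up over three days. We would then get bright wells close to the empty-vector value and discard candidates whose inhibition really does carry over. Replicates cannot correct a bias that they all share.

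We should rank the forty on untransfected Huh7 cells, rinsed at refeeding, so that the signal depends on what the particles deliver. First we pilot a dilution series of empty-vector supernatant on those cells, and start the screen when the signal tracks the input and stands well above that from producers lacking L.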